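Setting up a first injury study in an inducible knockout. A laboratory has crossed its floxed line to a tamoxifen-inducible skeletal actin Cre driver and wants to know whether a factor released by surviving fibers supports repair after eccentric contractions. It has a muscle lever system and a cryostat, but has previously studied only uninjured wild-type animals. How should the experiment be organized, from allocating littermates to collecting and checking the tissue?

Compare tamoxifen-treated Cre-positive and Cre-negative floxed littermates, using contralateral legs as uninjured controls.

1. Pilot in wild types, starting around 50 lengthening dorsiflexor contractions under anesthesia and targeting 40 to 50% torque loss.
2. Randomize about eight mice per genotype to each harvest, balancing sex and litter, and blind the operators.
3. Give adults tamoxifen, 75 mg/kg for five days, then wait three weeks. Don't redose, because differentiating satellite cells may activate the driver and lose the gene too. This may vary between setups, so test sorted differentiating cells for recombination after injury.
4. Measure torque before injury, immediately afterward and at harvest. Equal initial deficits let you separate poor repair from greater damage.
5. Collect tibialis anterior at days 3, 7 and 14. Freeze in nitrogen-cooled isopentane, reserving uninjured tissue to confirm deletion.
6. Stain for morphology, IgG uptake, embryonic myosin, Pax7 and macrophages. Localize the factor's transcript too, because regenerated fibers regain intact alleles from satellite cells.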